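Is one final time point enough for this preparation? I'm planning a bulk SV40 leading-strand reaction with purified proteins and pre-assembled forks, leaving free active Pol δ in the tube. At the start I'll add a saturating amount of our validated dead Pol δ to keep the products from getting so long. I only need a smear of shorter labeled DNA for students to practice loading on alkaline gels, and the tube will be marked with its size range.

Yes, one time point will do. A late sample causes trouble when someone uses its shorter products to argue that dead Pol δ pushed a working polymerase off the fork. In this system the resident enzyme synthesizes normally until it dissociates, and the dead enzyme then blocks the extension that free active Pol δ would have supplied. An endpoint cannot reveal that order of events, so claims about exchange need time courses and comparison reactions.

Your DNA is practice material, and all you will say about it is how long it is. The final gel measures that directly. Blocking further extension gives you the shorter population you want, and the size on the label stays correct however and whenever the polymerases changed places.

Assemble the forks, add the dead enzyme as you start synthesis, and incubate for your usual time. Quench, run a portion beside a ladder, write the size range on the tube, and aliquot the rest for the class.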